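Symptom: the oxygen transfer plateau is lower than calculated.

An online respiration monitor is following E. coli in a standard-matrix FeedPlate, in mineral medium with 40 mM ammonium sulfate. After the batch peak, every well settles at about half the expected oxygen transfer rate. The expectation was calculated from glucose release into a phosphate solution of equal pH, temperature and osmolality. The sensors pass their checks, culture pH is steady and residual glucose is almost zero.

Likely cause: The assumed feed is too high. During glucose limitation, respiration follows the sugar supply, and the standard matrix supplies only about half as much measurable glucose above roughly 20 mM ammonium. This medium contains 80 mM, while the phosphate solution contained none. Glucose may be reacting with ammonia within the silicone, but the evidence is indirect.

Remedy: Before adjusting the instrument, run an uninoculated plate with the real medium at the same settings. Measure glucose in three fresh wells at each time across the run, and weigh to account for water loss. Fit m = v × t + m0, with m as glucose mass, t as time and m0 as the early burst, omitting any saturating tail. Recalculate oxygen demand from the new rate, v. If it agrees with the plateau, the monitor and cultures are behaving normally.

Prevention: Switching to ammonium chloride or ammonium nitrate will not help, since they act alike. One high-release formulation is nearly insensitive to ammonium, pH and osmolality, but it feeds faster, has a larger burst and needs its own calibration.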